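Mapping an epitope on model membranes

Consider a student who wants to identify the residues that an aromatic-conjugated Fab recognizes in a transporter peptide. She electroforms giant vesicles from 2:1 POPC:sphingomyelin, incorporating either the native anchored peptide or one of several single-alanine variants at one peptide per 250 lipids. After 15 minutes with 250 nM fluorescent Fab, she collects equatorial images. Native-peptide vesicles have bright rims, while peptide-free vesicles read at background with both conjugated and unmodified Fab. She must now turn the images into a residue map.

Rim fluorescence can be assigned to peptide recognition provided that the lipid itself contributes little. With aromatic conjugates, this condition can fail on bare membranes rich in cholesterol or phosphatidylethanolamine, whose small headgroups probably expose hydrophobic sites. Those membranes may need a PEG-lipid coat before they reproduce the specificity of cells. The student's mixture contains neither lipid, sphingomyelin tends to reduce such sticking, and her peptide-free vesicles are already at background. She can analyze the uncoated vesicles directly.

First, she selects at least 20 intact, unilamellar vesicles for each peptide, without reference to their Fab signal. Images must share acquisition settings and contain no saturated rims.

Second, she calculates R for each vesicle by dividing its mean equatorial membrane intensity by the intensity of the surrounding solution. An R of 1 corresponds to no detectable accumulation.

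Third, she averages R within each preparation and expresses each variant relative to the native peptide:

Relative signal = (R of variant − 1) / (R of native − 1).

A value near 1 indicates that the substitution is tolerated under these conditions. A value near zero indicates loss of detectable binding.

Fourth, she repeats the measurement with independent vesicle preparations and uses their variation to estimate uncertainty. She keeps the usual peptide-free control in every session and confirms that variants giving little signal were incorporated into the membrane.

Finally, she plots relative signal against residue position. Positions where alanine consistently removes the signal are important for recognition, either through direct contact or through their effect on peptide conformation. Because she used one Fab concentration, the values are comparisons of binding signal and should not be reported as affinity ratios. Cells expressing the corresponding transporter mutants can show whether the map also applies to the complete protein.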